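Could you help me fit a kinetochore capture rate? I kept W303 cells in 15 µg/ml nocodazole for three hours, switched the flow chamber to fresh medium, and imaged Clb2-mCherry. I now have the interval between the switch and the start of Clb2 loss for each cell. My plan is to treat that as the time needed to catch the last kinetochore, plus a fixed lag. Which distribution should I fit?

Hold off on fitting, because many of those intervals probably end before capture does. Clb2 loss marks APC/C activation, and after this treatment over half of fully degrading cells may start with Mad2 still on kinetochores. Your fit would make capture look too fast.

1. Repeat the movies from G1 with Mad2-GFP added, taking about eleven planes 0.3 µm apart.
2. Deconvolve, maximum-project and apply a Laplacian-of-Gaussian filter. Each cell's maximum is its localization index.
3. Put the threshold at 1.1 times the highest G1 index, and try nearby values too.
4. Read the index when smoothed Clb2 begins its sustained fall. Cells above threshold slipped, and those below satisfied the checkpoint. List arrested cells and partial degraders separately.
5. Use Mad2 disappearance as your proxy for completed capture in satisfied cells. For slippers, you know only that capture was unfinished at onset.

Fit capture and slippage as competing outcomes, since dropping slippers also biases the rate. Avoid assuming that they are independent, because modelling suggests that slippage gets easier as fewer kinetochores remain unattached.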